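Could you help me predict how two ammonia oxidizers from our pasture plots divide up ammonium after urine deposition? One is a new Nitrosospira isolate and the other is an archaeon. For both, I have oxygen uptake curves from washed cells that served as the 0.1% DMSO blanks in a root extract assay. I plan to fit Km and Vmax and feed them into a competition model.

A quick fit could understate the bacterium's activity at high ammonium while overstating its affinity as judged by Km. In ammonia-oxidizing bacteria, 0.1% DMSO can pull apparent Km and Vmax down together by about 10% to a third with no growth penalty. Nitrosospira multiformis seems more affected than Nitrosomonas europaea, and an archaeon may be unaffected, so the errors need not cancel. The evidence is limited and inconsistent, which means testing both isolates yourself.

Grow four independent cultures of each, wash them, and assay paired portions with no solvent and with 0.1% DMSO. Keep pH and temperature fixed, and raise ammonium until uptake levels off. Fit the curves individually.

For each parameter, take the logarithm of the DMSO estimate divided by its solvent-free partner. Calculate mean ± 3.18 × SD/2 and back-transform to get a 95% interval. Keep an isolate's old blanks only if both intervals lie within limits your model can tolerate. Vmax/Km alone can conceal the shift.

Build the model on the solvent-free estimates, expressing both Km values as free ammonia.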